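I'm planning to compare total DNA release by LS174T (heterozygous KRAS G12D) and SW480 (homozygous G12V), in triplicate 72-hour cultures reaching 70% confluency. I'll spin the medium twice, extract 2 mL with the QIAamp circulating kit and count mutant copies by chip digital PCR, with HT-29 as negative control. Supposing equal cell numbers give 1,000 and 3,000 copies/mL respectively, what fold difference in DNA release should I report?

I wouldn't report threefold. You have a 1.5-fold difference in total KRAS copies, and that is only a provisional estimate of DNA release.

You're counting mutant alleles, and only half of LS174T's KRAS copies are mutant. Its 1,000 therefore represents about 2,000 total copies/mL, whereas SW480's 3,000 is already the total. That gives 3,000/2,000, or 1.5.

Could KRAS itself be unrepresentative? Cells shed DNA from across the genome, so I wouldn't expect preferential release of this locus to matter much. Its copy number does matter, though. Homozygous means all copies are mutant, without telling us there are two, and SW480 is aneuploid while LS174T is near diploid. If KRAS is overrepresented by half relative to the rest of SW480's genome, even the remaining difference disappears.

I'd run genomic DNA from each line through the same assay, get mutant copies per nanogram, and use those factors to convert your medium counts to ng/mL. The ratio of those values is the one to report.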